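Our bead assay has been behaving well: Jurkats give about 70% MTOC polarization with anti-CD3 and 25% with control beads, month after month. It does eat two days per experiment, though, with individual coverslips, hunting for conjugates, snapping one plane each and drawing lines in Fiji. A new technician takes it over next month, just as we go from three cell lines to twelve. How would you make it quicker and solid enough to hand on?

I'd move it to glass-bottom 96-well plates with automated imaging and scoring, and stimulate on the glass itself. Jurkats can engulf anti-CD3 beads, and an internal bead may sit near the MTOC without a synapse. Single planes can miss this, and control beads may be engulfed less, so even a steady 70% could be inflated.

Coat wells with 25 µg/ml anti-mouse IgG for an hour at 37°C. Give cells 1 µg/ml mouse anti-CD3 for 20 minutes on ice, plate about 50,000 per well and fix after 15 minutes at 37°C. Twelve lines in triplicate, with unstimulated controls on poly-L-lysine, fit in 72 wells. Stain in 50 µl using a multichannel pipette, including a rabbit centrosome antibody, DAPI and phalloidin. Leave a little liquid behind at each wash.

Use a motorized microscope with autofocus to collect 15 to 25 preset fields per well at 40x (high NA), taking stacks at roughly 0.2 µm steps. Have CellProfiler or a Fiji macro score MTOCs that are centered and at the glass, and save overlays for checking. Aim for 100 to 200 cells per condition on each of three days. Without a motorized stage, chamber slides and the same macro still save hours.

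Before handing over, run both methods side by side two or three times, adding fluorescent secondary before permeabilizing to label only exposed beads. If uptake is rare, beads remain usable. Use those runs to set acceptance limits for reference Jurkats on every plate. Have the technician do the last run from your written protocol alone, which will show you what it leaves out.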